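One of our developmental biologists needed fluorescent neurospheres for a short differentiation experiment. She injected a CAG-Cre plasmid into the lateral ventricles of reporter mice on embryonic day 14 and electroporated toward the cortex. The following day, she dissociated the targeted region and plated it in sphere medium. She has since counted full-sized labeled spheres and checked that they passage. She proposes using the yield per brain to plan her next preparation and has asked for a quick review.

Her plan is sound. Ventricular electroporation misses sphere founders in adult mice, where the plasmid mainly enters the ependymal layer. She worked at embryonic day 14, before that layer matures, when the ventricle is lined by dividing radial glia that take up plasmid and can form spheres. The adult limitation therefore gives her no reason to change methods. She should divide the number of labeled spheres required by her average labeled yield per brain, round up, and allow for the usual surgical losses and variation between litters.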